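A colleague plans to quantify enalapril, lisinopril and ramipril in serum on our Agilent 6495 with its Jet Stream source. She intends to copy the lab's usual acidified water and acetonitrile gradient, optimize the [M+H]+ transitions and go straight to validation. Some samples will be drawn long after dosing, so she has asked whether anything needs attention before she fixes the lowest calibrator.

The additive deserves a test first. On at least one 6495 with Jet Stream, most sartans respond about ten times more strongly with 1 mM ammonium fluoride than with 0.1% formic acid. Whether ACE inhibitors benefit is unknown, but copying the usual eluent could sacrifice considerable signal.

She should make triplicate 2 µL injections of extract spiked at 5–10 ng/mL with each additive, flushing between them, widening acquisition windows and changing nothing else. If fluoride improves signal-to-noise on the weaker transitions of her limiting drugs, she should validate with it. Otherwise, she should validate with formic acid.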